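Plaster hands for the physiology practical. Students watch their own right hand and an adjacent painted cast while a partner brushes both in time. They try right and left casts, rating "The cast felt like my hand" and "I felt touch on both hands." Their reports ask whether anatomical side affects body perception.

1. Keep the two ratings separate. A wrong-sided cast can reduce ownership while touch on both hands stays strong, so averaging can hide the effect.
2. Compare right and left casts with a paired t-test on ownership alone, because that is where each student's rating should change.
3. Report touch as secondary. High ratings with the left cast show neither ownership nor a failed control.
4. Plot the mean touch difference with its confidence interval, because evidence that touch is unaffected is limited and a small change remains possible.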